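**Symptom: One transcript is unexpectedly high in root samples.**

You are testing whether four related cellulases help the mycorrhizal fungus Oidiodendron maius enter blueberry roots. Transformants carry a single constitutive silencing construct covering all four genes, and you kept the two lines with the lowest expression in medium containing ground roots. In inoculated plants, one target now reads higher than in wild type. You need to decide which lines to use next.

**Likely cause:** Such readings can arise when lines are picked in one condition and used in another. Living tissue regulates a gene family differently from medium, even medium made from the host, so a previously silenced member can escape. Compensation among paralogs is one possible reason. The pattern is documented in only a few pathogens and needs confirming in this symbiont.

**Action:**

1. Retrieve all the independent transformants and repeat the selection in living blueberry roots. This matters most, because further culture tests cannot establish knockdown there.
2. Include wild-type and empty-vector controls, with three or more biological replicates. Cover early and established colonization, timed from wild-type expression.
3. Assay every target and untargeted paralog separately, avoiding construct fragments when placing primers.
4. Normalize to stable fungus-specific genes, then divide by the wild-type value from roots at the same stage.
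5. Retain lines in which each target is reduced, without averaging across genes, and require their colonization results to agree.

**If every line shows the same escape:** Redesign the construct, or draw conclusions only about the cellulases that stay silenced.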